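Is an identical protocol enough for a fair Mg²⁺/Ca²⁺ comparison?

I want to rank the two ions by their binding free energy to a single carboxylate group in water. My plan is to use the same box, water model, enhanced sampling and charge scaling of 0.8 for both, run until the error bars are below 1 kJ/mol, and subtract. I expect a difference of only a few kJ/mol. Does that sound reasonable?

Validate each ion against experimental acetate binding before you subtract anything. Identical settings don't guarantee identical errors. Scaling by 0.8 can leave Ca²⁺ underbound while Mg²⁺ is fine, creating an apparent Mg²⁺ preference of around 3 kJ/mol. That is as large as your expected signal, and tighter error bars do nothing about it.

This happens for acetate in SPC/E at 310 K with CA_3s, MG_s3 and acetate_sc3. Other models may differ, so check yours as follows.

1. Build an acetate box for each ion with the settings you intend to use, and plan on about 3 μs per condition.

2. Run well-tempered metadynamics with two variables, the ion's distance from the carboxyl carbon and its number of coordinating waters. The switching radius for the latter is 0.275 nm for Mg²⁺. For Ca²⁺, it is 0.310 nm at a factor of 0.8 or 0.3067 nm at 0.85.

3. Calculate binding free energies with a 0.4 nm ion–carbon cutoff, correcting to standard volume and for ionic strength.

4. See whether both values and their difference agree with experiment. This is the deciding step. Try it with and without solvent-shared pairs, and if the outcome changes, use the definition appropriate to the experiment. Otherwise you could end up altering charges to repair a counting mismatch.

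5. Change the factor for whichever ion remains off. If Ca²⁺ is too weak, begin with 0.85 for that system. Together with Mg²⁺ at 0.8, it puts both in range for the setup named above, but it is a fit to a broad target and may not carry over.

6. Inspect the bound geometry. Carboxyl oxygens should lie roughly 0.21 nm from Mg²⁺ and 0.23 nm from Ca²⁺.

If 0.8 already reproduces both affinities and their difference, go ahead with your plan unchanged. If it doesn't, rank the ions with individually calibrated factors.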